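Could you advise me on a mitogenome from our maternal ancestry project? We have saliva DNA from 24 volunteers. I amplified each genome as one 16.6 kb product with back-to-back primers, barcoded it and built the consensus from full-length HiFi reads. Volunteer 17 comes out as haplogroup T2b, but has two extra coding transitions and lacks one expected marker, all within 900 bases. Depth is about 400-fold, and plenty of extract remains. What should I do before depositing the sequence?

Clustered discrepancies raise concern when a genome has been pieced together from separate PCR products. Tubes can be exchanged, and even the majority of the assembly can belong to somebody else, so both sides of the conflict need fresh amplification. Your genome came from one product, however, and individual reads connect the three sites to all the T2b markers. There were no separate pieces to exchange. Ordinary variant confirmation is appropriate.

1. Inspect the alignments at all three positions. Look for high base quality and make sure that no call depends on the placement of a gap beside a homopolymer.

2. Calculate each allele fraction by dividing supporting reads by total reads at that position. Values near 100% support homoplasmy. If a site is mixed, see whether the minority reads also carry another haplogroup's markers, which would favor contamination over heteroplasmy.

3. Examine the same positions in the other 23 volunteers. The same unusual call appearing across unrelated lineages may be a sequencing or alignment artifact.

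4. Look the changes up in a current mtDNA phylogeny. They may define a known sub-branch, and the absent marker may lie at a site that often reverts.

5. For independent confirmation, amplify the affected stretch from the extract with mitochondria-specific primers and Sanger sequence it so that each site is read in both directions. This local test is enough, because your long reads already establish that the stretch belongs with the rest of the molecule.

6. If the calls hold, retain T2b and deposit the sequence, recording any changes not explained by a sub-branch as private variants, including the apparent reversion. If the two methods disagree at a position, resolve it or mark it as ambiguous first.

You do not need to re-amplify other regions on account of this cluster.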